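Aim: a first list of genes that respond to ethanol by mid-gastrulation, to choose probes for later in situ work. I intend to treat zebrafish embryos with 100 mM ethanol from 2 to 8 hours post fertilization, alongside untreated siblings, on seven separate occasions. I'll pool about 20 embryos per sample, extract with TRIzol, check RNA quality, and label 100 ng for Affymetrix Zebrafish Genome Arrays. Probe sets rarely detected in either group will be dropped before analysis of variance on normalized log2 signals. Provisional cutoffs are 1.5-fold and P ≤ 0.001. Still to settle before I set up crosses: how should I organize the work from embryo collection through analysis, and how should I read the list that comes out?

I'll treat each occasion as a matched pair and read the output as a ranked list of candidates for in situs. Each clutch gets split at random, kept at 28.5 °C and harvested together at 8 hours, with stage recorded. Paired samples stay together through extraction, labelling and hybridization, in random order. After checking array quality, I'll normalize all fourteen together with RMA, filter, and fit treatment with occasion as a block.

Could the array processing itself manufacture hits? It would have to affect treated samples differently from their siblings again and again, which is implausible across seven pairs processed side by side. Probe and amplification biases are shared, and background and normalization tend to compress ratios, so a measured 1.5-fold change is more likely understated than invented. The cutoffs can stay.

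For roughly 10,000 retained probe sets, about ten would pass P ≤ 0.001 by chance, and fewer after the fold filter. I'll report false discovery rates and choose well-expressed genes that move consistently across pairs. The in situs will then show where each changes.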